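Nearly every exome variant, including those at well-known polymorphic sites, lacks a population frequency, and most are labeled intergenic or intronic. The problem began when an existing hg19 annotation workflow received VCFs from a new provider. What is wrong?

This is almost certainly a genome build mismatch: the new VCFs are probably on GRCh38. Read as hg19, their coordinates miss the exons and known SNPs, which explains both symptoms.

Check the reference and contig lines in the VCF header. Chromosome 1 is 248,956,422 bp in GRCh38 and 249,250,621 bp in hg19. If those lines are missing, ask the provider or check the REF alleles against your hg19 FASTA with bcftools norm --check-ref w.

The best fix is to reannotate the original VCFs with GRCh38 gene models and frequency databases. If you must stay on hg19, use Picard LiftoverVcf and inspect the rejected variants. Any target BED files must match the build too.

Redo everything already processed from this provider, and add a build check at the start of the workflow.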